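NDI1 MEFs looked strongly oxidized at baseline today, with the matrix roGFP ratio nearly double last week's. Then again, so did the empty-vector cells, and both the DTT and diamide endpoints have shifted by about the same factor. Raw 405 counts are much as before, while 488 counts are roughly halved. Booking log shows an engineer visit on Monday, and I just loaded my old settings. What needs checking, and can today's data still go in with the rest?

Most likely the 488 channel changed during Monday's service, since halving that signal doubles every ratio, endpoints included. Today's data are probably usable once normalized.

1. I'll ask what the engineer changed, then check 488 power, filters and detector gain, using a fluorescent standard with an earlier reading if available. Saved settings don't guarantee the same output.
2. I'll confirm that 488 counts remain well above background, especially with diamide, and that the diamide/DTT dynamic range matches last week's.
3. I'll calculate the degree of oxidation using each day's own endpoints, including the 488 intensity correction.

If the empty-vector cells then match earlier runs, I can pool the calibrated values, keeping day as a batch factor, but not the raw ratios. If 488 is too close to background, I'll readjust and repeat.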